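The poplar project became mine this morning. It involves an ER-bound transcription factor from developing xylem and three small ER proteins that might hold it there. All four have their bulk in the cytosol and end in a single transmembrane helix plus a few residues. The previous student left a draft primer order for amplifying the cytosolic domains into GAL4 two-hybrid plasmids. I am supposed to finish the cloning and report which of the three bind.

That order needs changing, because dropping the helices could make all three candidates look negative. The anchor region can be essential for binding, and leaving it on need not prevent a specific reporter signal. I will make complete coding sequences my first choice, each with its own stop codon and an N-terminal GAL4 domain, as both bait and prey. The drafted fragments become parallel deletions, tested against intact partners and each other. Negatives will include empty plasmids and an unrelated ER protein anchored the same way. Few protein families have been examined like this, so I will let my own plates decide.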